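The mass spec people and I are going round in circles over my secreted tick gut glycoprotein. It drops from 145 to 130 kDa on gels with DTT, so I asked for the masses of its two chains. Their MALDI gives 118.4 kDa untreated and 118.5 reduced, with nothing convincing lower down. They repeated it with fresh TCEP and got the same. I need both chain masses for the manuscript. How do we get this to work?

I think the MALDI has already worked, and your protein is a single chain of about 118.4 kDa. Losing a partner would lower the main mass even if the small chain went undetected, and yours hasn't dropped in two attempts. The 0.1 kDa difference is within the uncertainty for a glycoprotein this size.

Gel mobility depends on shape and SDS binding as well as mass. Glycoproteins often run high, and opening internal disulfides changes their migration. Reduction usually slows a single chain, but it can speed one up if the unreduced form is extended or binds SDS poorly.

To settle it for the manuscript, I'd do the following:

1. Confirm that the MS sample was fully reduced, since TCEP can miss buried disulfides in a folded protein. Use 6 M guanidine and 20 mM DTT at pH 8 for 30 minutes at 56 °C, then cool and add 50 mM iodoacetamide for 30 minutes in the dark. Include a control without DTT.

2. Desalt thoroughly and split each sample between MALDI and a gradient gel. If the reduced material runs near 130 but still weighs about 118 kDa, plus 57 Da per cysteine, it is one chain. A real partner would lower the mass and should give a small band, so keep the dye front on the gel.

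3. If you want independent evidence, request N-terminal sequencing of the unreduced protein. One sequence supports one chain, although a blocked terminus would be missed.

Should the mass fall after denaturing reduction, have them acquire the 5 to 30 kDa range separately for the small chain, and subtract the alkylation from both masses.

Otherwise, you could write: "MALDI-TOF gave masses of 118.4 kDa before and 118.5 kDa after reduction, consistent with a single glycosylated polypeptide. The shift in apparent mass from 145 to 130 kDa on SDS-PAGE is attributed to reduction of intrachain disulfides."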